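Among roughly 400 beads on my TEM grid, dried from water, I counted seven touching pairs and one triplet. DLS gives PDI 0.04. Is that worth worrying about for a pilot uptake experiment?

No, go ahead with the pilot. Your count puts 17 of about 400 beads in contact, so roughly 96% are single even after drying, which itself pulls beads together. A PDI of 0.04 also indicates a narrow distribution, and DLS is particularly sensitive to larger aggregates. A few true doublets are possible, but would not justify filtering or extra sonication.

The more useful check is how they behave in your exposure medium, where salt and protein can change things. Size them at your top dose just after mixing and again after the planned exposure time at 37 °C, alongside a medium blank. A stable increase of 10 to 30 nm is typical of protein adsorption, and serum alone can raise the PDI.

If the size keeps climbing or you see sediment, try adding the vortexed stock directly to serum-containing medium while mixing, immediately before dosing.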